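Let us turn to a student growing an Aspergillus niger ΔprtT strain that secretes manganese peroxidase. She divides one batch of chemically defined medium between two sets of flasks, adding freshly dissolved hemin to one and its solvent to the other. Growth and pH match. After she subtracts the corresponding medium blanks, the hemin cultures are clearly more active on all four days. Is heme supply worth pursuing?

Remember when such a gain misleads us. Hemoglobin delivers protein along with heme, and soy protein or skim milk at 5–7.5 g/L can reproduce its benefit, even in ΔprtT strains where albumin barely helps. But she added hemin alone, so no added protein can explain her result. The ordinary reading stands, and she should pursue heme supply. Her next step is to test a range of hemin doses and choose the lowest that gives full activity. Hemin works in some laboratories and fails in others, so repeat her comparison in your own strain.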